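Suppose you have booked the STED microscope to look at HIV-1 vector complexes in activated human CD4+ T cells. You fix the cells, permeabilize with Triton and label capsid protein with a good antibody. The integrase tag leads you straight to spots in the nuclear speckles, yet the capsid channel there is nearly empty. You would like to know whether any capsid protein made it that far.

Better resolution cannot rescue an antibody blocked by CPSF6. Displace that protein with 15 micromolar PF74 for two hours, fix with formaldehyde, then give ten minutes of ice-cold methanol. In these T cells you need both. HeLa-derived cells let you choose either, so test every new cell type, even macrophages.

But remember that PF74 can crack capsids open, expose their DNA and drive them from speckles. Study those features without it, and pulse as briefly as works. Finally, count nuclear spots against DMSO, because labs disagree over whether the drug removes them.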